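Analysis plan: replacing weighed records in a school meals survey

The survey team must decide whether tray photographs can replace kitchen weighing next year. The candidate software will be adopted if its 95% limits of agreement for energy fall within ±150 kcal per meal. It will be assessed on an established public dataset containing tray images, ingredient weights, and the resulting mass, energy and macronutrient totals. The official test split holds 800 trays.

The decision will rest on audited references, because agreement limits are very sensitive to rare recording mistakes. When k of n labels are overstated by a large amount E, the residual standard deviation grows from s to about sqrt(s² + kE²/n). By this arithmetic, one 5,000 kcal mistake among 800 trays would give even perfect software limits near ±350 kcal. Using the labels as supplied could therefore force a false rejection.

1. Before predictions are opened, we will tabulate quartiles, standard deviations, minima and maxima for every target in every split. Physically impossible meals will be flagged, but skew alone will not count as a fault.
2. We will compare each ingredient with its usual serving and confirm that ingredients sum to the stated totals. This includes trays of ordinary mass, which can still conceal a corrupt entry.
3. We will review images of flagged trays. A weight will be corrected only on independent evidence, such as an evident misplaced decimal, and mass and all nutrients will then be recomputed. Real large meals will be retained. Irreparable records will be excluded from the corrected version, and every change will be logged.
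4. One fixed set of predictions will be scored against both versions. With d as prediction minus reference, we will calculate mean absolute error (MAE) as mean(|d|), percentage error as 100 × MAE / mean(reference), and limits as mean(d) ± 1.96 × SD(d). Each version will use its own reference mean.
5. We will examine Bland–Altman plots for isolated trays that still control the limits. These will be investigated, but never removed for residual size alone.
6. Both analyses will be reported with the numbers corrected and excluded. Original labels will support comparison with the literature, and corrected labels will determine adoption.

The effect of correction depends on the mistakes present and cannot be known beforehand. If the test split has none, we will report one evaluation.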